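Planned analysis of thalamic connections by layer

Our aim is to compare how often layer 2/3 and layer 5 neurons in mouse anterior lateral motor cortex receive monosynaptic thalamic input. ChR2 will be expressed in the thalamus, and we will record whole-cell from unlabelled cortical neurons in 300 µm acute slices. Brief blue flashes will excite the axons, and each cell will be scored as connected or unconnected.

We will score connections in the standard bath mixture of 1 µM tetrodotoxin and 100 µM 4-aminopyridine. The option of dropping 4-aminopyridine arises in the motor cortex of living mice, where some EPSPs evoked at 20 mW survive topical tetrodotoxin, possibly unaided. Our recordings are in slices, where tetrodotoxin alone suppresses light-evoked release and would make connected cells look unconnected. Both drugs will therefore be present for every test. After confirming spike block, we will count cells with a remaining time-locked EPSP as connected and compare that proportion between layers.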